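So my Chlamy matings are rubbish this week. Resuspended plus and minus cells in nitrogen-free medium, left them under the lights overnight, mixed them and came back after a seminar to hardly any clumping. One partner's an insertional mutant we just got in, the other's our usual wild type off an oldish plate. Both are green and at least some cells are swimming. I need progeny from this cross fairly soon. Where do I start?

Start with fresh cells, because that old wild type plate is my first suspect for poor gametes. Restreak both partners on TAP for three or four days, then move them to plates with a tenth of the usual nitrogen for another three. Resuspend in nitrogen-free medium at roughly 10 million cells per ml, shake gently in the light for two to four hours, and mix equal numbers.

Look within 10 minutes, since clumps disperse as cells fuse and you may have missed them. If you still have the last mix, leave it unshaken in the light overnight. A skin of zygotes means it worked.

The other suspects are poor flagella or a mislabelled mating type in the mutant. Check that most cells swim, and mix each parent with reliable plus and minus testers to see which is failing. CLiP mutants are normally minus, so they need a plus partner such as CC-125.

Since time is short, treat half of the next mix with 10 mM dibutyryl cAMP and 1 mM IBMX for 30 to 60 minutes to bypass flagellar signalling. Plate even poor matings on 3 to 4% agar, give them a day in light and five to seven in darkness, then scrape off the vegetative cells and germinate the zygotes in light. You only need a few to get progeny.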